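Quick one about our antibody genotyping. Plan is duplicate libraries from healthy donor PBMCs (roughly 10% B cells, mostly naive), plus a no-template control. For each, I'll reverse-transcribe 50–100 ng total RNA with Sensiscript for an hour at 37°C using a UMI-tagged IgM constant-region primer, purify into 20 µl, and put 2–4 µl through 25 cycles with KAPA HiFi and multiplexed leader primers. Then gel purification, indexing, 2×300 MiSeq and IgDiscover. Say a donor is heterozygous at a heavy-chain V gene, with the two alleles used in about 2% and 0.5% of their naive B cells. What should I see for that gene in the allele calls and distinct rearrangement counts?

Let's start by counting cells, because each naive cell contributes at most one rearrangement for this gene, however deeply we sequence. At roughly 1–2 pg RNA per PBMC, 50–100 ng represents 25,000–100,000 cells, including perhaps 2,000–7,000 naive B cells. That gives about 40–140 cells' worth of the commoner allele and 10–35 of the rarer.

If the RNA comes from a much larger extraction, our aliquot samples transcripts from more cells than that, so these are not strict ceilings. But naive cells carry little IgM message, and after losses in reverse transcription and purification, we amplify only 10–20% of the cDNA. If we assume roughly one to five recovered molecules per cell equivalent, the rare allele has about 10–175 founding molecules before read filtering. The lower end leaves little independent evidence.

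Would those losses cancel between alleles? In the ratio they largely do, since both share the constant-region primer and usually the leader primer site. They don't cancel in the calls, because IgDiscover's germline filters require absolute support, including distinct CDR3s and J genes. A fourfold difference can leave one allele above threshold and the other below. IgM plasmablasts can also take a disproportionate share of molecules while adding few rearrangements, so UMI totals may look reassuring when diversity is poor.

We should therefore expect the commoner allele to be called, with tens to a few hundred rearrangements, and the rarer to have roughly a quarter as many, from a handful to several dozen. It may be missed or appear in only one duplicate, especially if novel, making the donor look homozygous. For dependable genotyping, we should use several hundred nanograms or enriched B-cell RNA, switch to an enzyme rated for that input (Sensiscript is intended for under 50 ng), and amplify all the cDNA across parallel reactions. Any apparent homozygote needs a look at the unfiltered assignments.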